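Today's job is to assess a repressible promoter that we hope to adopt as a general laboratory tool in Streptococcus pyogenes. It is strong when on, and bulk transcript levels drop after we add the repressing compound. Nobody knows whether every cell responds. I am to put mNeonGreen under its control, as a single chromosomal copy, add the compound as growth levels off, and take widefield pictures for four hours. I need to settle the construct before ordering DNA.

With little growth to dilute it, old reporter would hide the response, so it needs an ssrA degradation tag. ASV looks attractive on paper. If brightness scales as 1/(growth rate + decay rate), hourly doubling should leave me about two-thirds of the untagged signal. That calculation fails in this species, for unknown reasons, and single-copy ASV cells are barely visible. I have to choose by visibility first.

I will order codon-optimized mNeonGreen followed by the full S. pyogenes tag, altered to end in LDD. Although often treated as non-degradable, this version fades by about half over three hours without synthesis and is only slightly dimmer than untagged protein.

Those expectations come from just one strain and promoter. I will confirm visibility against a promoterless insertion at the same locus, then block translation with 100 µg/mL spectinomycin, if our strain is susceptible, beside a water control. Background-subtracted fluorescence gives k = −ln(F(t)/F(0))/t, and the half-life is ln(2)/k. Repeating the block as growth ends will show me how fully repressed cells should look.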